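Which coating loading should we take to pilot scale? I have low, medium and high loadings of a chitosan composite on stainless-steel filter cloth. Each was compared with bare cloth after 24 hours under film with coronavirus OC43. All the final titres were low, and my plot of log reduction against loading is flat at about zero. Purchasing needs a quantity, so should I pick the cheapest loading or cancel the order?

Hold the order, because that plot cannot support either choice. Wet stainless filter alone can cost you four or five log of recoverable OC43 in a day, leaving little room for loadings to differ.

Rerun with a time-zero recovery and at least three empty sterile plastic dishes, handled just like the cloth for the full 24 hours. Work in mean log₁₀ titres per cm². The fall from time zero to plastic is ordinary decay, and the further fall to bare cloth is the substrate's effect. Evidence on different steel filters is sparse, so this tells you whether yours is active. If even plastic yields almost nothing, shorten the contact time.

If the cloth is active, compare loadings by drying instead. Spot 75 µL onto 2.5 cm squares of each, plus bare cloth and plastic. Leave them uncovered in the safety cabinet until dry, about three hours, then recover and titrate. Once you have confirmed that bare cloth tracks plastic, replot bare minus coated against loading. Choose from that curve, bearing in mind that a benefit on drying may not carry over to continuously wet service.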